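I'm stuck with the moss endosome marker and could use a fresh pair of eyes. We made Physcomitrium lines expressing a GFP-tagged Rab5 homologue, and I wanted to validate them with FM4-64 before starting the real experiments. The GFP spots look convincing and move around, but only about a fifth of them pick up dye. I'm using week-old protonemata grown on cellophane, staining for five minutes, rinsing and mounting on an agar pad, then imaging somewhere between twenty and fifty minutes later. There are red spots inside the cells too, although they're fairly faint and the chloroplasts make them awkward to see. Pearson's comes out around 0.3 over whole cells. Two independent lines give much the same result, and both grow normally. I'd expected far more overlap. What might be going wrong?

My best bet is that your marker is fine and you're undercounting overlap because the dye signal is weak. Rab5 mainly labels multivesicular endosomes in plants, which FM4-64 reaches after the trans-Golgi network, so overlap will be partial anyway. Whole-cell Pearson's tells you little with chloroplasts contributing so much red.

I'd improve detection first. Try fresh dye at about 10 µM for ten minutes, lifting the filaments off the cellophane so they're fully immersed. Image near the tips of caulonemal apical cells, which have fewer chloroplasts. Scan sequentially by line so spots can't move between colours, collect FM4-64 at roughly 590 to 640 nm, and record chlorophyll separately for masking. Score the fraction of GFP spots with red above local background, using unstained cells to set the cutoff and a shifted red image to estimate chance overlap.

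Timing is the next suspect, since twenty to fifty minutes pools different stages of delivery and may end too early. Sort your existing images by time, then run a course at 10, 30, 60, 90 and 120 minutes, keeping tissue in liquid medium and mounting it fresh each time. That one experiment should separate the causes. Better overlap at your usual times points to detection, while a later rise points to slow delivery. Dye at the tonoplast tells you that you've waited long enough.

If overlap stays low despite bright red spots and a labelled tonoplast, consider mislocalisation from the tag or overexpression. Two healthy lines are reassuring, but they share a construct. Check that GFP is on the N terminus, since Rabs need their C terminus for prenylation (ARA6 types are the exception and need a C-terminal tag), and favour your dimmest line.

For independent evidence, try about 30 µM wortmannin for an hour alongside a DMSO control. GFP spots swelling into rings would support multivesicular endosome identity. If that's ambiguous, coexpress a second endosomal marker.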